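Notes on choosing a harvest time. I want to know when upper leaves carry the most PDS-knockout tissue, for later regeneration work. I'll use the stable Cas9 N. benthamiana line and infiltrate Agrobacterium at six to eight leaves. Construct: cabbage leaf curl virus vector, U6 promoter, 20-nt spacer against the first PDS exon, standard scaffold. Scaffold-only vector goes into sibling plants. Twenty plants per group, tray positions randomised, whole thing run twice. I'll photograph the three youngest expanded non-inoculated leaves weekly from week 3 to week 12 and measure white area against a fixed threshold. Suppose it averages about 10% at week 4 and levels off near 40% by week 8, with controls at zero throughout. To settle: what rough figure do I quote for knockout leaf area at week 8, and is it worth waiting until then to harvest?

White tissue is a useful measure only if it reflects editing. Because the vector carries PDS sequence, virus-induced silencing deserves consideration, and the scaffold-only control would not reveal it. However, silencing is driven by small RNAs of 21 to 24 nucleotides, and effective viral inserts generally contain longer matches, usually many tens to hundreds of bases. A single 20-nucleotide match in a U6 guide is a very poor trigger and is unlikely to bleach anything approaching 40% of a leaf. Cas9 editing is the much likelier cause, while the controls at zero exclude bleaching from infection alone.

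White area also differs from total edited area. N. benthamiana has two PDS homeologues, and cells retaining a functional copy generally stay green, as can areas with unedited cell layers. The figure therefore tends to understate editing, but it suits the aim of locating tissue that has lost PDS function.

The figure to quote is roughly 40% of the area of the three youngest expanded leaves at week 8, described as bleached, knockout-phenotype area. Waiting is worthwhile, since that is about four times the week 4 proportion, and the plateau offers little reason to wait longer. Explants should come from white sectors of young leaves at about week 8, with routine sequencing of both homeologues to record the alleles. Fully knocked-out regenerants will be albino and will need sucrose-containing medium.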